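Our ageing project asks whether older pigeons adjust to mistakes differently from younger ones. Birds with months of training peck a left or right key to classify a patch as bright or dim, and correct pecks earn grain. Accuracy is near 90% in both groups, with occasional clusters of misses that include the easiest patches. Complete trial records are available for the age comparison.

Clustered misses on easy patches suggest that birds sometimes stop looking and stick to one key. Pooling those trials can reverse post-error switching into repetition, so an age difference in engagement could pass for a difference in learning.

1. Regress each bird's choices on brightness, session bias and seven lags of rewarded and unrewarded choices (right +1, left −1). Flat, positive error weights warn of persistent bias, as does repetition that increases along error runs.

2. Fit a hidden Markov model with logistic choice states, because clusters can begin abruptly anywhere. Use brightness and bias inputs, comparing one to four states on held-out sessions.

3. Label trials engaged when a state with a steep psychometric curve exceeds 0.8 posterior probability, which excludes ambiguous trials.

4. Refit by state with the original lags. Compare ages primarily on engaged weights, since these describe birds doing the task. Show disengaged and pooled weights too.

5. Process simulated state-switching birds without history effects identically, because selection alone can create switching. Reversal has limited evidence and may not occur in pigeons.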